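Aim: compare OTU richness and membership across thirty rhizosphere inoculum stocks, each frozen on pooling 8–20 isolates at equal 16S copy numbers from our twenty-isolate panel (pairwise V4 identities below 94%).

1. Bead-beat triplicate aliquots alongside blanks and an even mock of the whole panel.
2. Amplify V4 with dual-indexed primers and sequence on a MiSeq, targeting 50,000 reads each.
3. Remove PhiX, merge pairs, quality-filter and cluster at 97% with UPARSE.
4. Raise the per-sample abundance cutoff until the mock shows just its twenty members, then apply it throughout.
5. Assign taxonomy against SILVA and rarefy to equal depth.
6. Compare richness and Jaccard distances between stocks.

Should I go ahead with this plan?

An abundance cutoff tuned on an even mock can erase rare members of real samples, so it matters whether these stocks contain any. With 8–20 isolates pooled at equal 16S copy numbers, each member starts at 5–12.5%, or roughly 2,500–6,250 of 50,000 reads. The mock sits at the bottom of that range, making it the hardest case for retaining true members. Freezing on pooling leaves little opportunity for growth to skew the proportions.

Residual errors and index misassignment should contribute roughly a few to a few tens of reads per false OTU. Even an isolate underrepresented tenfold through poor lysis or primer mismatch would retain about 250 reads. Because the mock contains every isolate and undergoes the same extraction, a more severe loss would be visible there. Rarefying to even 10,000 reads would still leave that weak member about fifty.

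Clustering is also unlikely to distort richness. Identities below 94% mean more than about fifteen differences across V4, against the seven or eight tolerated within a 97% cluster. Different isolates should stay separate, while slightly different operons within a genome should usually merge.

Individual chimeras could be several times more abundant in eight-member stocks than in the mock, since their parents are more plentiful. However, abundant and well-separated parents are a favorable case for UPARSE's chimera removal, and any survivor would stand out as an OTU beyond the mock's twenty. Reagent contamination should be minor beside cultured biomass, and the blanks cover it.

The risk of materially distorted richness or Jaccard distances appears low, because the mock closely matches the stocks and true members should lie well above the noise. It is reasonable to go ahead as planned, with fairly high confidence.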